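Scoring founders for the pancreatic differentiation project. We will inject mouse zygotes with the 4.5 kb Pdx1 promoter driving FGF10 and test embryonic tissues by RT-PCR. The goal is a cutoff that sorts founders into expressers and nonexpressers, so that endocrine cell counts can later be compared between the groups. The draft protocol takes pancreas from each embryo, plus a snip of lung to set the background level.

Most people would first set the cutoff just above the lung signal. However, this construct is also active in lung, so that cutoff can put true expressers in the wrong group and distort the endocrine comparison.

1. Harvest at E14.5 or E18.5, because deaths around birth would remove founders from the comparison.
2. Genotype the litter and take background from matching organs of nontransgenic littermates, which have no transgene to express.
3. Save pancreas, stomach, duodenum and each lung lobe separately. About half of founders develop enlarged, malformed lungs, sometimes in a single lobe that a snip would miss.
4. Run transgene-specific RT-PCR, including no-RT reactions to reveal contaminating DNA.
5. Confirm the source by in situ hybridization at several levels, since FGF10 protein spreads and the strongest expression lies in scattered cells or small clusters.
6. Keep even normal-looking transgenic lobes out of the background set, as they may have been exposed earlier.

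Set the cutoff from the littermates, and score founder lung as another expression site.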